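A psychologist would reasonably expect a mock interview that sets people brooding once to do so again weeks later. Apparently it can fail entirely, although they still report stress. Familiarity is one possible explanation.

Cultured cells offer something similar. A sudden chemical insult raises their stress markers, while chronic mild stress from a missing gene may leave those markers flat, possibly through adaptation. In both, the fresh response is a poor guide to the seasoned one.

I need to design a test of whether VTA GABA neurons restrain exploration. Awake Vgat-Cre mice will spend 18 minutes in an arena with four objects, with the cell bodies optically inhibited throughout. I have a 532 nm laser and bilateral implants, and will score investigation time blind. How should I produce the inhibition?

I'm asking for an unchanging response to an ever longer exposure, which is where effects tend to erode. By minute five, my neurons are the returning volunteers or the chronically stressed cells, in pattern at least. Should they be firing again, I'd underestimate their influence on exploration.

Photocurrent rankings from other preparations won't settle the choice. In these neurons eNpHR3.0 can remain effective for 30 minutes, whereas eArch3.0 can start failing within one, and the reason isn't known. I'll use Cre-dependent AAV5-eNpHR3.0, 0.5 µL per side, with four weeks' expression and about 10 mW. Because experience varies across labs, I'll first record all 18 minutes against unlit exploration, checking bin by bin that firing stays down.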